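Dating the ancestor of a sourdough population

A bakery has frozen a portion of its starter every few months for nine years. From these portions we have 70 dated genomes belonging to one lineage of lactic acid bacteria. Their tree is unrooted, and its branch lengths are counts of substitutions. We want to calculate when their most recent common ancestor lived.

The usual approach picks the root giving the best regression of root-to-tip distance on date, then dates the nodes. Its flaw is treating those distances as independent, although related tips share branches.

Consider instead how the counts originate. Under a strict clock with rate μ, branch i, lasting dᵢ years, independently acquires lᵢ ~ Poisson(μdᵢ) substitutions. Two tips sharing s years of ancestry below the root therefore have distances with covariance μs. Regression counts a chance excess on that shared path repeatedly, which can displace the root.

Counting each branch once gives

log L = Σᵢ [lᵢ log(μdᵢ) − μdᵢ − log(lᵢ!)].

Each duration is the child's date minus the parent's, and the root determines which node is the parent. Root and dates must therefore be estimated together. Adding a coalescent prior and sampling gives BactDating's procedure:

`bactdate(tree, dates, model="poisson", updateRoot=TRUE)`

LSD and treedater also fit jointly with root search enabled. Expect a few percent of joint fits to fail diagnostics, versus roughly 20-40% after regression rooting. Those figures assume idealised conditions, so check your own fit with DiagnoDating.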